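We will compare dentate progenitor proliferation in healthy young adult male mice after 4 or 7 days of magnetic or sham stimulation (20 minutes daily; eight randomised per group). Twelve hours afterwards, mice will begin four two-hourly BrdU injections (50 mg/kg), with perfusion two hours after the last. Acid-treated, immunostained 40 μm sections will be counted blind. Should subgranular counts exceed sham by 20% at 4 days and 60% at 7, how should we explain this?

Let's start with what BrdU counting needs from the tissue. Its use in the dentate was worked out in healthy rodent brain, and it assumes that the tracer reaches both groups equally, that incorporation reflects replication, and that acid exposes the label equally. We have healthy young mice and identically processed sections, so we only need to ask whether stimulation breaks one of those assumptions.

Could it improve delivery? A change in blood flow or barrier permeability might lift faintly labelled nuclei above our detection threshold. To explain a 60% increase, though, we would have to be missing nearly 40% of the eligible cells in shams and recovering all of them after stimulation. BrdU already crosses the intact barrier, four doses of 50 mg/kg label mouse progenitors well, and acute vascular effects should have subsided after twelve hours. That makes delivery an unlikely explanation.

Could we be labelling DNA repair? Repair incorporates far less BrdU than copying a genome does, and we have no reason to expect extensive DNA damage from ordinary magnetic stimulation, so we can set that aside.

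Now let's draw the timeline. Only eight hours separate the first injection from perfusion, so we are counting cells that passed through S phase in that window, plus some freshly divided daughters. There is little time for differential survival of labelled cells to matter.

We should therefore explain the result as increased proliferation in the subgranular zone, with a modest effect after four days and a larger one after seven, consistent with a cumulative response. Stimulation could recruit quiescent cells or expand the pool of dividing progenitors, and these counts don't separate the two. Ki-67 with Sox2 and Tbr2 would show which population grew, while a chase of about four weeks with BrdU and NeuN staining would tell us whether it yields more neurons.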